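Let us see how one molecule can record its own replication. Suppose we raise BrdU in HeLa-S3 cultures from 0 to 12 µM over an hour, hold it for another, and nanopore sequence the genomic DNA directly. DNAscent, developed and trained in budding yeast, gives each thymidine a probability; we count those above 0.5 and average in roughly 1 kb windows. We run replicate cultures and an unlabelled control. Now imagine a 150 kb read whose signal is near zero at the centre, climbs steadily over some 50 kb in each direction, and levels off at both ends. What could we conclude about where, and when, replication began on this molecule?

Let's draw BrdU against position and treat it as a clock. DNA made early gets little label, and DNA made later gets more, so forks travel uphill. Our two slopes point away from the centre. Each covers 50 kb in about an hour, or roughly 0.8 kb per minute, which suits a human fork.

Now, what differs between our DNA and the yeast used for training? Ours has methylated CpGs, which shift the pore current and could create or mask calls at nearby thymidines. The unlabelled control carries essentially the same methylation, so it measures false calls, although it cannot reveal masking of real BrdU.

Could that uncancelled error draw our valley? CpGs occur roughly once per hundred bases, so most of the few hundred thymidines in a window are too far from one to be affected. CpG islands might dent a window or two. To mimic this shape, methylation would have to suppress nearly every call at the centre and relax smoothly over 50 kb on both sides, which is implausible. Our clock may also lag as the nucleotide pool equilibrates, but that blurs the timing without reversing the slopes.

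So we conclude that replication began near the central minimum, probably within several kilobases, at about the start of the ramp or shortly before label became detectable. Much earlier firing would have left a broad, flat, unlabelled stretch. Two forks then moved outwards, reaching the plateaus as BrdU levelled off. This locates an initiation event on this molecule, without telling us how often other cells use the site.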